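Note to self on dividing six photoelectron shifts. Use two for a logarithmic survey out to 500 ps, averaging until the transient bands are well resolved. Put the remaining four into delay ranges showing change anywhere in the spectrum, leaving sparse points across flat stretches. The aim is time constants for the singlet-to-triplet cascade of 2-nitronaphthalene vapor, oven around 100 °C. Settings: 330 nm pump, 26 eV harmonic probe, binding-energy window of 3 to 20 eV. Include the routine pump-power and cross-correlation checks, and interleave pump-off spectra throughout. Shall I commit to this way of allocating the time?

A picosecond near time zero is worth far more than a picosecond near the end of this scan. Nitronaphthalenes can leave the initial singlet on roughly a hundred-femtosecond timescale, with relaxation among the triplets taking longer. Logarithmic spacing gives each decade comparable attention, so it doesn't require the vapor to follow solution kinetics. The cross-correlation will locate time zero and show whether the fastest step can be fitted or only bounded.

The spectrum is not equally informative everywhere either. Singlet and triplet states can give overlapping bands because they ionize to different cation states, so one flat band could hide a real transfer of population. That would matter if I chose delays from a single feature or used a probe that lost sight of the relaxed triplet. Here, 26 eV photons can ionize every state in the cascade, the window spans the expected excited-state bands and ground-state bleach, and change anywhere earns more points. A step would have to be nearly invisible across that entire window to be overlooked, and denser delays would do little to recover it.

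Could a weak change pass for a plateau? The survey averages until the transients are well resolved, and sparse points remain in the flat regions, where they constrain amplitudes and slow decay. Low vapor density at 100 °C could make that averaging slow, but this would be evident during the survey, before the other four shifts were assigned.

I also can't assume that the sixth shift will reproduce the first, since oven output, harmonic flux and overlap can drift. Interleaved pump-off spectra track the sample and probe, while the routine timing and power checks address temporal drift and multiphoton excitation. The dense scans also revisit ranges covered in the survey, providing a common scale across days. Finally, the lowest triplet may outlive 500 ps, but its formation is the target, and its survival can be fitted as an offset.

Yes, I'll commit to two survey shifts and four targeted shifts as written.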